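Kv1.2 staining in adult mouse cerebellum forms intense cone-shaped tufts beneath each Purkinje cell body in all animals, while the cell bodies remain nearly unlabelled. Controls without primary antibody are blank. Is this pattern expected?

Yes, that is the classic Kv1.2 pattern. The tufts are pinceaux, where basket cell axons converge around the initial segment of each Purkinje cell axon. These terminals are exceptionally rich in Kv1.1 and Kv1.2, while Purkinje cell bodies normally show little labelling. The signal therefore belongs to the basket cells, so avoid describing it as Purkinje initial segment staining.

Your blank controls exclude secondary antibody background. They don't test the primary's specificity, but this distinctive pattern in every animal is good evidence, and you can carry on with the same protocol.

- For a figure, add calbindin to show the Purkinje cells, or ankyrin-G to show the initial segment running through each cone. PSD-95 is also concentrated in the pinceau and should overlap closely.
- For quantification, set exposure on the pinceaux, which saturate easily, and take short z-stacks in sagittal sections to capture whole cones. Use a separate, longer exposure for the weaker molecular layer and juxtaparanodal staining.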